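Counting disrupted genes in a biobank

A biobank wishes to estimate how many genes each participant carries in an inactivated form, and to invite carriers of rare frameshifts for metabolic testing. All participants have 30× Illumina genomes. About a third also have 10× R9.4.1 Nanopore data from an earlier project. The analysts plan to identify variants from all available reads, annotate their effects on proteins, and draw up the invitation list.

A frameshift list is only as reliable as the indel calls beneath it. Here those calls should come from Illumina alone for every participant.

Shallow Nanopore reads give inconsistent lengths for homopolymers and short repeats. Mixed with ample short reads, they can raise overall calling error about threefold, even in a model trained for that combination, and indels bear the brunt. False frameshifts would prompt needless invitations, while missed ones would exclude real carriers. Because only some participants have long reads, the damage could also resemble a biological difference between groups.

Pooling platforms becomes worthwhile when short-read coverage is under roughly 15×, or when long-read coverage is near 30× and the targets are SNPs or duplicated genes. Neither condition holds here.

Published experience is uneven, so verify the choice before annotation. Bring a benchmark genome not used for training down to the biobank's depths, and generate separate and pooled callsets. Evaluate indels on their own, including those in repeats. Admit the long reads only if (1 − pooled F1)/(1 − best single-platform F1) is less than one.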